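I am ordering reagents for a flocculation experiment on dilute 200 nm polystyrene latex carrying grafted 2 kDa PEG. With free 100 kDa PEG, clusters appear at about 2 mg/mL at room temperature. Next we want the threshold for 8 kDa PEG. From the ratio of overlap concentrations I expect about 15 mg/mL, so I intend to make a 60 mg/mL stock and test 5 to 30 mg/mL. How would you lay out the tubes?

Centre them on 80–100 mg/mL. Your estimate is likely to be about sixfold low, and even your undiluted stock would probably fall short. For this kind of latex, short PEG needs roughly 40–50 times the long-chain mass concentration. Overlap scaling leaves out the grafted layer, which plausibly admits small coils and cushions their attraction.

1. Dissolve 8 kDa PEG at 300 mg/mL. After 1:1 mixing, even a 200 mg/mL stock would barely reach onset.
2. Combine 150 µL of double-strength latex with 0, 40, 60, 80, 100, 125 or 150 µL of stock, and make each tube up to 300 µL with buffer. Those stock volumes equal the final doses in mg/mL.
3. Hold the tubes near 20 °C and watch for sediment. Expect quick bulk separation without distinctive cluster shapes.
4. Add finer steps around the first positive tube, or go higher if all remain milky.
5. Confirm that dilution below the threshold redisperses the flocs.

The factor is only thinly documented, so report the threshold your own tubes give.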